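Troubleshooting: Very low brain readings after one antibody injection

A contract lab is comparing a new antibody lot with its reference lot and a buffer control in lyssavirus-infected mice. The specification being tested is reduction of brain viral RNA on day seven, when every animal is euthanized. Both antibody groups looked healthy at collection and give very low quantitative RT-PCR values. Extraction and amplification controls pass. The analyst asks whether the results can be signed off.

The usual approach is to compare groups at one early time, and its flaw appears when that snapshot is used to claim survival. After a single dose, residual virus can surge two to three weeks later, and animals with normal immunity can succumb more than two months after infection. Because laboratories report mixed outcomes, anyone claiming durable protection should check it in their own model with months of follow-up at each dosing time.

This specification concerns brain RNA on day seven, and that quantity was measured directly in every animal. No later outcome is being predicted, so relapse cannot change the answer.

Proceed with the routine analysis. Normalize viral copies to input RNA, handle values below the quantification limit by the assay's established rule, and compare groups on a log scale. Calculate each lot's reduction against buffer with a confidence interval, then apply the preset acceptance criteria. If the new lot meets them, sign it off as meeting the day-seven RNA specification. No additional animals or longer observation are needed.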